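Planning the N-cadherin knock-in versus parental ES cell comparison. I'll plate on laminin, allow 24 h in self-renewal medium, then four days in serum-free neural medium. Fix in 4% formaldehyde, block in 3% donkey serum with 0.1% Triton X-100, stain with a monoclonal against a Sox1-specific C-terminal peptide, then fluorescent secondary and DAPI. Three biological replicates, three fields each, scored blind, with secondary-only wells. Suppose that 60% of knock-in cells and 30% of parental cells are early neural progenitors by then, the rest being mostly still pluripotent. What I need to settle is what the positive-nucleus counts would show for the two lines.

A monoclonal antibody recognises one epitope, so what it stains depends on which proteins carry that sequence. Sox1 marks early neural progenitors, while its relative Sox2 is abundant in both progenitors and pluripotent cells. If the antibody also bound Sox2, nearly every nucleus would stain in both lines and the difference would vanish, and secondary-only wells would not reveal why. That would require a shared epitope, however. The two proteins are most alike in their DNA-binding HMG box, and this antibody targets a C-terminal peptide specific to Sox1, so there is no good reason to expect it here.

Formaldehyde fixation and Triton permeabilisation suit a nuclear transcription factor, so progenitors should show clear nuclear staining while pluripotent cells stay near background. The counts should give about 60% Sox1-positive nuclei out of all DAPI nuclei in the knock-in and about 30% in the parental line, a twofold difference. Fields will vary because differentiation is patchy, so I'll pool the three fields within each replicate and compare the lines with n = 3.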